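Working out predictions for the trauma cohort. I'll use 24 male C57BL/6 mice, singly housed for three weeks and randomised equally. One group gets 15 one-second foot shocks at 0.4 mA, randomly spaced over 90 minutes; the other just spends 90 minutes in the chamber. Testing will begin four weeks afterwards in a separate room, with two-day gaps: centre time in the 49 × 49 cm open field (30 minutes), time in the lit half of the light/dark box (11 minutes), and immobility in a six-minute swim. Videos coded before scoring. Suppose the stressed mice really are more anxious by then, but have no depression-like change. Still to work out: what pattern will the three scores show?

All three scores depend on movement, so the first thing to consider is whether shock changes locomotion enough to distort them. A generally sluggish mouse could visit the centre less, stay in the dark and float more. However, fifteen seconds in total at 0.4 mA should leave no physical impairment four weeks later, and the separate room limits freezing to contextual reminders. Any remaining drop in exploration is more likely part of the anxiety itself. To shift swim immobility appreciably, you would need a broad motor change, which is unlikely here. Distance travelled, taken from the same videos, will help you check.

Another question is whether the controls will leave room for a difference. By testing, both groups will have been housed alone for about seven weeks, and C57BL/6 mice already favour walls and darkness. A floor would require controls to avoid the exposed areas almost completely, though, and they normally explore both appreciably in sessions this long. Habituation over 30 minutes may dilute the open-field difference, so it is worth looking at five-minute bins as well as the total.

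Anxiety could also spill into the swim as extra struggling, lowering immobility. That is possible, but the swim is a strong stressor for both groups, and a moderate lasting difference in anxiety need not shift it much. Running it last also keeps it from affecting the other tests.

On your supposition, I would predict less centre time and less time in the lit half in the shocked mice, with swim immobility about the same as in controls. With twelve per group, one anxiety measure may separate more clearly than the other, but both should point the same way.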